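Yeast spot assays are meant to show whether an enzyme's toxicity requires catalysis, by comparing it with an active-site mutant. I read today that both can halt growth when strongly expressed, probably because the mutant retains slight activity. The general warning I take is that crippling something is weaker than removing it.

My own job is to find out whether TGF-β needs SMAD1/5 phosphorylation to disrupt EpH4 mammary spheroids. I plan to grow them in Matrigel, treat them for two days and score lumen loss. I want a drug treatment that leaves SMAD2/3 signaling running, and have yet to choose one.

I too will be letting an impaired protein stand for an absent one, when a little function might sustain the whole phenotype. The drugged receptor would be my mutant, and lumen loss my halted growth. If lumens still collapsed, I might wrongly rule out SMAD1/5.

The yeast remedy is to compare at lower expression, but mine is different. LDN-193189 at 1 µM abolishes BMP-induced phospho-SMAD1/5 yet only trims the TGF-β-induced signal, possibly because inhibited ACVR1 still positions SMAD1/5 for TGFBR1. Adding 0.125–0.25 µM SB-431542 removes the remainder, largely sparing SMAD2. I'll titrate that pair in the spheroids themselves, blot at the signal's peak, probably around an hour, and keep the lowest dose giving baseline phospho-SMAD1/5 with near-normal phospho-SMAD2.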